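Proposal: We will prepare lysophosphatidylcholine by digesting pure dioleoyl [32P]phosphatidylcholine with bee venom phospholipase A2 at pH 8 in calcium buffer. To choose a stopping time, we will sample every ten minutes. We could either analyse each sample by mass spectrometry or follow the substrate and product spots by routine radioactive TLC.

Review: Following one label through a supposedly single reaction invites caution, because catalysts can yield unplanned products. Reverse transcription for sequencing, for instance, can generate convincing false tags, possibly by copying its own primer.

With phosphatidic acid as substrate, this venom reagent can convert some of the resulting lysophosphatidic acid into unlabelled monoglyceride, making a clean radioactive spot overstate yield and purity. The probable culprit is a phosphatase, which needs an exposed phosphate monoester.

Your substrate and product have none. In both, choline caps the phosphate as a diester, so that route has nothing to act on. Choose routine radioactive TLC, and stop at the first time point at which the phosphatidylcholine spot has disappeared.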